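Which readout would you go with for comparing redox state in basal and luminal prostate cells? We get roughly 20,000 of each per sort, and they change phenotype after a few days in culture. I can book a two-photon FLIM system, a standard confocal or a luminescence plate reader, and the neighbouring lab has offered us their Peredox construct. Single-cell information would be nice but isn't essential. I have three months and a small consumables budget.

I'd use two-photon NAD(P)H FLIM on freshly sorted cells. It needs only a few thousand, costs little in consumables, and gives single-cell data before the phenotype changes. It reports apparent free versus bound NAD(P)H, though, so it is an indirect measure of redox state.

Settle about 5,000 cells in a small droplet on poly-D-lysine-coated glass and allow an hour's recovery at 37 °C in identical phenol-red-free medium. Excite at 740 to 750 nm, collect around 440 to 490 nm, and acquire for 60 to 90 seconds per field. Aim for 50 to 100 cells per population, alternating between them, and compare mean lifetime and bound fraction across five or six independent preparations, paired by sort. Finish with rotenone and antimycin A, 1 µM each, which should shorten the lifetime.

The other options suit different needs:

- The plate reader is better if you specifically need NAD+/NADH, and is my choice for confirmation. NAD/NADH-Glo should work with a few thousand cells per well, but check linearity first. Lyse promptly and split for acid and base treatment. If you mean oxidative stress, choose GSH/GSSG-Glo instead.
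- The confocal is a fallback for flavin autofluorescence, but NADH excitation really needs a UV line.
- Peredox reports cytosolic NADH/NAD+, but expressing it takes long enough for your cells to change. I'd save it for later organoid work.

Spend the first two or three weeks on handling and controls, the next six on paired sorts, and the remainder on confirmation and analysis.

Check your sorting panel before starting. DAPI, Hoechst and violet-excited antibody dyes can contaminate the NAD(P)H channel, so use red or far-red labels and compare stained with unstained cells. Luminal cells also tend to tolerate dissociation worse, so check viability after imaging, or sorting damage could look like a lineage difference.

The two populations also differ in their keratins, whose fluorescence (about 1.5 ns) can pass for bound NAD(P)H, especially from 780 nm up. How much this matters in prostate cells is uncertain, so sweep both once from 725 to 810 nm alongside stromal cells. If either shifts towards 1.5 ns and the stromal cells don't, excite below that shift and rely on the plate assay before calling a difference metabolic.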